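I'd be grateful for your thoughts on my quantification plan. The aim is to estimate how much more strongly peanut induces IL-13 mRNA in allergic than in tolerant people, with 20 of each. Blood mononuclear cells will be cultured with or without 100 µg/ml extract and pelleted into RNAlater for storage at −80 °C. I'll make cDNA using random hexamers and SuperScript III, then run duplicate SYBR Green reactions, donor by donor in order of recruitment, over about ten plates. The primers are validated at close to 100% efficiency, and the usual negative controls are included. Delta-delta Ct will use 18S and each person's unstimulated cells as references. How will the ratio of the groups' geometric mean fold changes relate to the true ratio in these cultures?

With ten plates run in recruitment order, the first thing to consider is whether plate differences could become group differences, especially if your allergic donors were recruited in a cluster. Run-to-run shifts can reach roughly half a cycle or more. However, working donor by donor puts each person's stimulated and unstimulated samples on the same plate, so a shift in either assay subtracts out of that person's delta-delta Ct. What survives is a change in efficiency, and that is small. Even if the true efficiency were 95% throughout, a tenfold group ratio would read as about elevenfold.

The next question is whether 18S means the same thing in both cultures. Activated lymphocytes make more ribosomes, and if this happened mainly in allergic donors, you would understate their induction. To halve your ratio, though, peanut would have to double 18S across the whole culture in that group alone. Peanut-specific T cells are a tiny fraction of blood mononuclear cells, so this is unlikely in a typical short stimulation, while any innate response to the extract should be largely shared by both groups. Random hexamers are appropriate for 18S, and storage and reverse transcription are matched within each pair.

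Finally, unstimulated IL-13 is scarce, so your denominator will be the noisiest measurement. It would bias the comparison if many baselines were undetectable and assigned an arbitrary Ct, particularly in one group. With a reasonable cDNA input, I would expect late but measurable signals, which add scatter more than bias. The melt curves will show whether those signals are real product.

Your ratio of geometric mean fold changes should therefore approximate the true ratio in these cultures, with no substantial bias in either direction. Keep each donor's pair on one plate, and calculate it as 2 raised to the power of the tolerant group's mean delta-delta Ct minus the allergic group's. Most of the uncertainty will come from real variation between donors.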